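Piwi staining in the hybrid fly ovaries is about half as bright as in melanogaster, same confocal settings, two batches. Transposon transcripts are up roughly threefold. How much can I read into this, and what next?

The transposon increase suggests impaired silencing, but you can't yet conclude that the hybrids have less Piwi, or that Piwi is responsible. An antibody raised against melanogaster Piwi may bind the other species' protein poorly, which alone could give about half the signal. Hybrid ovaries also often differ in cell and stage composition, which affects both measurements.

I would work through it in this order:

1. Stain both parental species alongside the hybrids. If the other parent is dim too, suspect the epitope or a normal species difference. Compare the immunogen region between species, and try an antibody against a conserved region.

2. Compare like with like. Measure background-subtracted nuclear Piwi at matched stages and depths, scoring nurse cells and follicle cells separately. Use about ten females per genotype across three independent crosses, with the female as the replicate. Staining genotypes in one tube helps if you can tell them apart.

3. Check localization. Piwi needs bound piRNA to enter the nucleus efficiently, so a shift to the cytoplasm suggests a loading defect. Stain Aub and Ago3 too, since their loss from the nuage points to a broader pathway problem.

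4. Confirm abundance by western blot with a dilution series and total protein normalization, using similarly developed ovaries. The same antibody will carry any species bias into the blot, so use targeted mass spectrometry of shared peptides if that remains unresolved.

5. Check the transposon result against both parents, family by family. Use DNase-treated RNA, controls without reverse transcriptase, and reference primers matching both species. Measure genomic copy number as well, because the other genome may simply contribute more active copies.

If the differences survive, small RNA sequencing is the best next investment. Widespread loss of 23 to 29 nucleotide piRNAs or a weaker ping-pong signature would support defective biogenesis, whereas losses confined to a few families would suggest missing maternal piRNAs. Showing that Piwi is the cause would take a rescue with an extra copy.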